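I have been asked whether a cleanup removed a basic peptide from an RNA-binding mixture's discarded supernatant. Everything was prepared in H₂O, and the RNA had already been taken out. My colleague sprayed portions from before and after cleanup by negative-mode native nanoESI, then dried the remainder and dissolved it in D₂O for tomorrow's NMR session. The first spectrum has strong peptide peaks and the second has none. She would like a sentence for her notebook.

My first question is what liquid was actually in the needle. A peptide can be present yet nearly invisible in negative mode when it is sprayed from heavy water, probably because sodium adducts divide its intensity among many small peaks. Had she sprayed the NMR sample, I would want a matching H₂O aliquot before believing the absence.

However, she took both portions before any D₂O was added. That solvent cannot have influenced either spectrum, so I have no reason to set up a solvent series or change emitters. The earlier portion also shows that this peptide makes negative ions perfectly well, despite being basic.

I will therefore do the usual comparison. I will confirm that dilution and source settings matched and that the spray was steady, then inspect the expected charge states against a blank. If she needs a numerical limit, I will spike known amounts of peptide into the cleaned material in H₂O and find the lowest detectable concentration. Her entry can say that cleanup reduced the peptide to below detection.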